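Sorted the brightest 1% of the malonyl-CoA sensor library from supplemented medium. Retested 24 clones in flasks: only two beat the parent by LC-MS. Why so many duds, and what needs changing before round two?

Most likely, the brightest 1% was dominated by cells that were bright for reasons other than production. Two in 24 is not unusual after a single positive sort, and those two are worth keeping if they hold up in replicates.

1. You may have selected noise and size. Large cells, doublets and cells with extra plasmid copies crowd the top tail. Gate on singlets and a narrow scatter range, and sort on the ratio to a constitutive second colour if you have one.
2. The supplement may have changed the contest. If it raises malonyl-CoA, as cerulenin or malonate can, it may saturate the sensor or reward uptake. Reduce or omit it, and match the flask medium and growth phase, with the parent low on the response curve.
3. Some clones may have broken sensors. Losing FapR repression, if that is your system, gives permanent brightness. Add a sort for dim cells under low malonyl-CoA conditions, or move the library into a fresh sensor background.
4. The pool may not predict output. If LC-MS measures a downstream product, poor consumers of malonyl-CoA can look like winners. Measure both in a few clones, and rely more on product screening if they disagree.

Before sorting again, run the 24 clones and the parent through the cytometer with and without supplement. Duds that now resemble the parent were noise, while those that beat it only with supplement are condition-specific. Give the always-bright ones a fresh sensor: a return to normal implicates the old sensor, while continued brightness suggests a real pool increase or a host effect on expression.

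For round two, return to the original or sorted pool, collect the top 3 to 5%, and enrich over two or three sorts with short regrowth, screening at least ten times the library diversity. Then test 50 to 100 clones in deep wells before using flasks. Run your two winners alongside the parent first, and choose the conditions that separate them best.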